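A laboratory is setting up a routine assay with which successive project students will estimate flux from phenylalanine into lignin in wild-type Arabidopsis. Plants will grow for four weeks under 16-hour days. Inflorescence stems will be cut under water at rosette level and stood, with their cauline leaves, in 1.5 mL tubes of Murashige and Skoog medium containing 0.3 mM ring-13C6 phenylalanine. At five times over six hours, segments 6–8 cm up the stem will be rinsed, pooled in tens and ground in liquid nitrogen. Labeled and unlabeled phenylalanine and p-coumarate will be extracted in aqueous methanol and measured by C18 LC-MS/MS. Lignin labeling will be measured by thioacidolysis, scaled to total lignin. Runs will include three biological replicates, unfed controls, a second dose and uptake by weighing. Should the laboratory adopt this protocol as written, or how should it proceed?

The flux estimate depends on detecting a little newly labeled lignin against everything deposited before feeding, so the sampled tissue must both receive tracer and be lignifying briskly. Natural isotopes contribute almost nothing six mass units above the parent ion, and your unfed controls will expose interfering peaks. Thioacidolysis samples only ether-linked units, which makes scaling to total lignin approximate but acceptable for routine comparisons. The second dose checks whether feeding itself drives flux.

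The sampling position is harder to defend. At four weeks, stems may be very roughly 5 to 15 cm tall, so a segment 6–8 cm up could be missing, still elongating or just maturing. In young tissue, lignification is largely confined to vessels, while the fibers that dominate deposition lower down have barely started. Tracer must also pass absorbing tissue and any intervening cauline leaves, which draw off sap. Weak labeling could therefore reflect immaturity or poor delivery, and would shift with each student's bolting dates. Weighing cannot resolve this, because it reports water uptake by the whole shoot.

Labeled phenylalanine in the extract would not prove delivery to cells either. Rinsing leaves medium inside the xylem, so that signal would appear even in a segment making no lignin. Treating it as the precursor enrichment could bias the calculated flux, as could unlabeled stores in other cells. Labeled p-coumarate requires metabolism and is a better, though imperfect, guide.

I would adopt the protocol with two changes. First, sample near the base, roughly 0.5–2.5 cm above the cut, from stems of matched height. This omits the wounded end and gives lignifying tissue a short supply path. Second, calculate flux from the linear rise in labeled lignin using p-coumarate enrichment, since basal tissue will also contain unmetabolized medium. I am fairly confident that the original position risks weak, variable estimates, though less sure how large the penalty would be under your growth conditions.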